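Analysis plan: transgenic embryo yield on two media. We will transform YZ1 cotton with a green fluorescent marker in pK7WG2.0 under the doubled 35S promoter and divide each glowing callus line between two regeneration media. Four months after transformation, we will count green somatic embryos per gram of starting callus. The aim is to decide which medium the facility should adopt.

The marker will be Clover, because the count is meaningful only if transgenic embryos remain easy to see. Bright starting callus does not ensure this. In this system, G3GFP resembles Clover and sfGFP in callus but is pale in four-month embryos, while those two stay bright. With G3GFP, real transgenic embryos could go uncounted and a productive medium could look poor.

Several independent lines will each contribute tissue to both media. Embryos will be imaged at matched stages with fixed, unsaturated settings, and empty-vector embryos will define the background. We will calculate yield on each medium and compare the two within each line.

Any untested substitute must first be followed from callus to embryos in about ten independent fluorescent lines, beside ten Clover lines with the same vector and promoter. One line is insufficient, since either the variant or line-specific silencing might cause fading. We will reject a substitute whose background-subtracted brightness relative to Clover falls in nearly every line.

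The medium will be chosen from the paired Clover counts.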